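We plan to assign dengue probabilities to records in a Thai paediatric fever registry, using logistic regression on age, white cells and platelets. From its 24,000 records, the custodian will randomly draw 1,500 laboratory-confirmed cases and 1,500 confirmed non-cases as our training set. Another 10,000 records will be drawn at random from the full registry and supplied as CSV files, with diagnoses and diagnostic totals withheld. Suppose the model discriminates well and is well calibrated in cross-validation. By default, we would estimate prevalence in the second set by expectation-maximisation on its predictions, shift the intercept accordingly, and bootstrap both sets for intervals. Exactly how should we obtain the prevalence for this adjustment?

Your training draw changes the class proportions to 50:50, but random sampling within each class preserves the distributions of age, white cells and platelets. That is the situation in which an intercept shift is valid. Both sets come from one registry, so there is no built-in change of site or period. Even if the training records are removed before the second draw, EM estimates the prevalence of the set you actually receive. If they are not removed, some overlap matters little for a four-parameter model fitted to 3,000 children.

With diagnoses and totals withheld, you cannot count cases. Averaging the raw predictions would pull the answer towards one half, and counting predictions above a threshold would build in classification error. EM avoids both problems, while good discrimination and calibration should make its estimate stable.

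The remaining question is who could enter the training pool. If only clinically suspicious children were tested, your confirmed non-cases might look more like dengue than the registry's other non-cases, and cross-validation would not show it. Nothing you describe says testing was selective, but I am assuming that confirmation covers essentially the whole registry. The custodian can verify that without disclosing any diagnostic totals.

On that basis, your default carries little risk, so go ahead with it. Start with prevalence q = 0.5. For each record with original prediction p, calculate qp / [qp + (1 − q)(1 − p)], replace q with the mean of those values over all 10,000 records, and repeat until it converges, always using the original p. Then add log[q / (1 − q)] to the fitted intercept, since the training log-odds are zero. For intervals, resample training cases and non-cases separately, resample the second set, and repeat both the fit and EM in every replicate.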